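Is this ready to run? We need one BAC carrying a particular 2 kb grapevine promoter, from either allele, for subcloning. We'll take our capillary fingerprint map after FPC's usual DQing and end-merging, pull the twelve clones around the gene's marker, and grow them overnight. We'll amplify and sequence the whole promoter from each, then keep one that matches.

Your map was built and cleaned using the same band comparisons, and a check that shares a method's weakness can endorse its errors. Chimeras from the stringent initial build can therefore remain after DQing, often even at 1e-60. Anyone relying on long-range order should rank contigs by questionable-clone fraction and independently anchor those above about 20%, testing that guide on their own map since labs report mixed results.

Your question, however, concerns the contents of a single clone, which you will read directly. The contig may well be chimeric, but a false join in software changes no clone's DNA. An unrelated BAC will simply fail to give your promoter sequence. Go ahead as planned, and keep one that matches.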